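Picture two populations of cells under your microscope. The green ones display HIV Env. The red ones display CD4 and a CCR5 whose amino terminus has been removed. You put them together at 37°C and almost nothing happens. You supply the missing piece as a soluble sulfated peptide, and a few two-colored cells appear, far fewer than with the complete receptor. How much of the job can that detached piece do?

Most of us would read the answer off that plate, and we might be several times too low. The peptide binds fast, but recruiting the clipped receptor afterward appears to take hours, and warm Env probably doesn't last that long.

So buy time by blocking fusion with cooling. Now, when does the peptide go in? At the very beginning! Without it, the slow recruitment cannot get going, however long you wait.

Add 200 μM as the cells meet. Keep them for two hours at the warmest temperature that still blocks fusion, roughly 27°C, then for two hours at 37°C, peptide still present. Your complete-receptor reference needs about 18°C, which is too cold for the clipped one to engage well. Establish both temperatures yourself, and confirm that saturating gp41 inhibitor, added just before warming, prevents dye mixing.

Among targets that fused or touch an effector, count the fused fraction. Subtract the no-peptide fraction, divide by the complete-receptor fraction, and multiply by 100.

That tells you what is possible under favorable conditions. The evidence is narrow, so match receptor densities and run unheld and late-peptide wells alongside.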